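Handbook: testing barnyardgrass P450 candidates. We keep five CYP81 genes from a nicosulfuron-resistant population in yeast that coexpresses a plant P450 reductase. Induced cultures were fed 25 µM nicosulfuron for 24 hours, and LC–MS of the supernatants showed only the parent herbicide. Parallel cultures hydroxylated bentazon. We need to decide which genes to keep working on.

Most people would drop all five, since bentazon shows that the cultures work. However, intact yeast can give no nicosulfuron product even when its microsomes are active. Poor uptake is the likely but unmeasured cause.

1. Prepare microsomes, so that the herbicide reaches the enzyme directly. Bead-lyse cells cold, clear at 10,000 × g, and pellet at 100,000 × g.
2. Combine 250 µg protein, 200 µM nicosulfuron and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5. Binding can be weak, so keep substrate high.
3. Run maize CYP81A9 on nicosulfuron, because only a same-substrate control validates a negative. Include empty-vector and no-NADPH reactions to establish background.
4. Incubate at 28 °C for 20 minutes, or up to 120 for weak activity.
5. Add one volume of acetonitrile:hydrochloric acid (99:1), centrifuge, and analyze promptly, since acid hydrolyzes nicosulfuron. Confirm NADPH-dependent product at m/z 427 by accurate mass and fragmentation.
6. For herbicides not validated in microsomes, follow negatives with 24-hour feeding alongside empty-vector yeast, even when expression is confirmed. Pinoxaden and clodinafop products sometimes appear only in cells.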